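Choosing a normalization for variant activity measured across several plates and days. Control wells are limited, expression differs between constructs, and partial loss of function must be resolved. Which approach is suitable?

I would scale each plate to its own wild-type and null controls, then account for expression using a wild-type titration curve.

1. Put three or four wild-type wells and three null wells on every plate, ideally using a catalytically dead construct as the null. In knockout cells, a paralog sharing the enzyme's partners may raise the empty-vector background, making weak variants score too low against it. Compare the two nulls once, and use either if they agree. Add a known partial variant in duplicate to check reproducibility, and vary positions between days.
2. Calculate activity as (variant minus null) divided by (wild type minus null), keeping the readout within its linear range. Retain values below zero or above one, since clipping biases the averages.
3. Measure expression, ideally in the same wells, and run five or six wild-type doses once per day. Compare each variant with wild type at the same protein level. Report both adjusted and unadjusted activity, because poor expression may be the real defect.
4. Repeat on at least three independent days, and calculate confidence intervals with days as the replicates. With a between-day standard deviation of 10 percentage points, resolving a 20 point difference takes about five or six days.

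Simply dividing by expression is fine if the titration is linear through the origin, though it gets noisy for weak expressers. If you can spare only two wells per control, fit a mixed model with variant fixed and day and plate random. Avoid plate medians, Z-scores and B-scores, which assume that most variants behave alike.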